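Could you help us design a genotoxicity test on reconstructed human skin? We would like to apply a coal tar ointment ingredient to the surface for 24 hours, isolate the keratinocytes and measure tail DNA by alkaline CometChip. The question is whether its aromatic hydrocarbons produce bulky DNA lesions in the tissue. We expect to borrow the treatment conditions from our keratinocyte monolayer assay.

Start with 0.25 mM hydroxyurea and 2.5 µM cytarabine in the medium under the tissue throughout exposure. These repair blockers make bulky lesions visible as breaks. In air-liquid interface bronchial tissue, the fourfold stronger monolayer recipe increases damage in solvent controls, whereas this one preserves benzo[a]pyrene detection with about 20% background tail DNA. Skin may differ, so bracket those concentrations in a pilot with vehicle, benzo[a]pyrene and inhibitor-free groups. Test your ingredient at a level that reveals benzo[a]pyrene damage without extra cytotoxicity or background beyond 20–30%.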